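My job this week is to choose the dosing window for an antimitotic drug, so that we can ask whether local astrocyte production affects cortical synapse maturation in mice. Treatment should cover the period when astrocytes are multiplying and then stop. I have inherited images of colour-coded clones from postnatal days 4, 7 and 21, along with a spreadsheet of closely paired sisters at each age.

Set the window from EdU or Ki67. For each mouse, I will calculate 100 × marker-positive labelled astrocytes / labelled astrocytes examined, and end dosing where that approaches zero, adding intermediate ages if necessary.

The spreadsheet would have me treating for too long. Close pairs hold around a fifth of labelled astrocytes even on day 21, when division is nearly over, because later sisters separate less and apparently often remain neighbours. That explanation rests on fixed samples, but staining our oldest sections will show directly whether the pairs are cycling.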